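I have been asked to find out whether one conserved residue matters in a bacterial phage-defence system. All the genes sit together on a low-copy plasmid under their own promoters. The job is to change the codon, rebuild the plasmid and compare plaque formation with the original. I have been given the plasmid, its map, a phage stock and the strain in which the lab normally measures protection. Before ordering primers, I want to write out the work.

The detail that matters is that this plasmid expresses a complete system, which will be active in the very first cell it enters. By habit I would use a cloning strain, but such a strain can give back only broken operons, probably because intact ones harm it. Being highly competent, recA deficient and free of methylation-dependent restriction is no guarantee. Hidden damage could erase all protection and make my residue look essential.

1. I will settle the host first, putting tolerance above efficiency. If the wild type stays intact and restricts phage in our assay strain, I will use that. If no host is established, I will transform a wild-type assembly into several and compare their fractions of intact, active clones.
2. I will change the codon in a plasmid holding only the target gene and verify it.
3. I will amplify that gene, amplify the remainder of the operon plasmid as two overlapping pieces, gel-purify all three and assemble them. I will also assemble the wild type.
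4. I will transform both reactions directly into the tolerant host, with no stop in a cloning strain, then recover and select normally. A chloramphenicol-resistant pACYC vector takes 25 µg/mL.
5. I will sequence several complete plasmids, because damage can sit far from the edit and junctions, and freeze verified clones in the same host.
6. I will titre phage on the mutant, wild type, empty vector and target-gene deletion in at least three biological replicates. Fold protection equals the empty-vector titre divided by the test titre.

If varied inactivating changes appear in both assemblies, I will change hosts before picking more colonies. Damage confined to the mutant suggests my substitution, while one recurring error suggests a template or primer.

This precaution rests on limited experience with BREX, so my wild-type assembly is the check on whether the chosen host suits this system.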